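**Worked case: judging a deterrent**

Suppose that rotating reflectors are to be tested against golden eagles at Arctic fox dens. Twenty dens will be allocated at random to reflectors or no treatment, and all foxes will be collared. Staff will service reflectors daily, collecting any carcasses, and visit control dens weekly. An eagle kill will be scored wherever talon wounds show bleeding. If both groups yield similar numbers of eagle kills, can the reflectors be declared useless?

The obvious worry, that reflectors might be placed at the most dangerous dens, is met by random allocation.

More troublesome is that the outcome is read from perishable evidence, collected after unequal delays. The longer a trace lies exposed, the more chances it has to vanish, so the group inspected later can seem to have suffered fewer events.

Here the trace is wounded flesh. Eagles and corvids can strip a fox in four hours, so both counts will tend to be low, and the control count probably more so. Similar totals could conceal a real benefit, and a useful deterrent might be abandoned. No reliable correction factor exists.

Both groups need the same prompt recovery, and an examination that can work after feeding. Open the mouth first: an attacked fox probably bites back, and feathers can outlast the killing wounds there. Record whether the jaws were closed, photograph the feathers in position, and keep them dry for specialist or DNA identification. Then skin the back of the neck and the shoulders, checking the underside of loose skin for punctures with hemorrhage. An intact skull does not exclude an eagle, and neither do severed ribs, which eagles can cut while eating.

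Score eagle feathers in the mouth as a probable kill when nothing suggests another predator, leave carcasses with only feeding signs undetermined, and compare the groups with and without the probable cases.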